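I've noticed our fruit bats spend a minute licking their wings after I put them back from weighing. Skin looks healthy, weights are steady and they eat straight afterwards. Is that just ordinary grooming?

Yes, that sounds like ordinary grooming. Fruit bats routinely lick their wings to keep the membranes clean and supple, especially after handling. With healthy skin, steady weights and a prompt return to food, you can carry on weighing as usual. I'd only look closer if one starts persistently licking a single spot.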